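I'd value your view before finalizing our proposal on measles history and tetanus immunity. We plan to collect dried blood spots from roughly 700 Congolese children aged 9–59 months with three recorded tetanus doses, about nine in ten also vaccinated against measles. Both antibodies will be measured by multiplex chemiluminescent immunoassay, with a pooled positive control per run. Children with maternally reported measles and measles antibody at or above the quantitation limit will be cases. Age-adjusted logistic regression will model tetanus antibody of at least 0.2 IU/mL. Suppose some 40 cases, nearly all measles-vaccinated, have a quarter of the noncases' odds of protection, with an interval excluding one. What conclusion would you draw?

My first thought is about who counts as a case. Vaccination also produces measles antibody, so in these children the antibody criterion confirms little, and the definition rests mostly on the mother's report. Some of the 40 probably had another febrile rash.

Could those children create the association? They would need to have unusually poor tetanus immunity themselves. But mothers don't know their children's titres, and a vaccinated child with a mistaken report should resemble the noncases, who are also mostly vaccinated and have the same three tetanus doses recorded. Mixing such children into the cases pulls the odds ratio toward one. Requiring measurable measles antibody would, if anything, favour good vaccine responders, which also works against your finding. So false positives are a poor explanation for a fourfold difference in odds, and more likely dilute it.

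Older children have had longer both to catch measles and to lose tetanus antibody, but you adjust for age. With 40 cases the interval will be fairly wide, so I'd trust the direction more than the exact size.

I would conclude that, among children with three tetanus doses, a history of measles is associated with substantially lower odds of protective tetanus antibody. That is consistent with measles eroding existing immunity, though a single sample per child doesn't show the loss happening. I'd put that interpretation in the proposal.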